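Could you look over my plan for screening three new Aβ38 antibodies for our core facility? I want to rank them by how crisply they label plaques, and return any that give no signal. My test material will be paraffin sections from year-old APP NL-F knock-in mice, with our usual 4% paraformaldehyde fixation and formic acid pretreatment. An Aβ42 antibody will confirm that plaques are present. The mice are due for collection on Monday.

Make your test blocks from brains immersed in Bouin's fluid for one day, immediately after saline perfusion. In knock-in mice, paraformaldehyde followed by formic acid can blur Aβ38 or leave it undetectable, so you might return a good antibody. Your Aβ42 control would not warn you, because it barely depends on the fixative.

Keep the formic acid, at 98% for four minutes. The evidence is qualitative and your antibodies are untested, so put one hemisphere from a few mice in paraformaldehyde. Compare the halves at identical exposure before rejecting anything.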